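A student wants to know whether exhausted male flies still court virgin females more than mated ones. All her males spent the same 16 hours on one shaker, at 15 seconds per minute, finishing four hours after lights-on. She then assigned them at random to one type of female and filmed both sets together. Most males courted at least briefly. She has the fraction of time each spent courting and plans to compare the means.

Start with what contributes to a score. Let B be the mean courtship of these males toward mated females. It already includes the effects of lost sleep, mechanical stress and testing hour. Let D be the change when the female is a virgin. The observed means are then:

Mean with mated females = B + sampling error.

Mean with virgins = B + D + sampling error.

Subtracting the first from the second estimates D.

Trouble would arise if one group were shaken and the other rested. Their difference would then contain both sleep loss and mechanical stress, and separating those would call for equal total shaking over a shorter window ending at the same hour.

Her males all shared one shaker run before random assignment, so B is common to both groups and cancels. She should compare the means as planned and give a confidence interval for D. The result describes how males respond to the two kinds of female after this particular treatment.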